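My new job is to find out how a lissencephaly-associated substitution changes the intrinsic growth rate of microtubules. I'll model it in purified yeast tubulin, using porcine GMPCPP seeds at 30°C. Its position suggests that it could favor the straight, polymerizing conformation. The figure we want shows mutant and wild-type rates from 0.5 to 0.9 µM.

I shouldn't fix that axis yet. If this protein does favor assembly, it could be active and still give me no usable growth in that range. β-T238A, for instance, nucleates too much at normal concentrations and needs roughly threefold dilution.

So my first session goes to pure mutant, stepped from 0.9 down to 0.1 µM, with wild type as a control. Clean elongation anywhere means I measure it pure there. Shared concentrations allow a direct comparison, while separate ranges mean comparing the slopes of rate-versus-concentration fits.

What if the seeds stay bare throughout? Pure α-V410A seems to lack a usable range, though the evidence is thin. Mixed equally with wild type, it does grow, with about double the wild-type slope. I can't assume mine would follow suit, but I'd try that mixture against wild type at 0.5, 0.7 and 0.9 µM total. Wild type alone at 0.25, 0.35 and 0.45 µM would have to show no growth, and the legend would say the rates belong to the mixture.

I'll book the dilution session first.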